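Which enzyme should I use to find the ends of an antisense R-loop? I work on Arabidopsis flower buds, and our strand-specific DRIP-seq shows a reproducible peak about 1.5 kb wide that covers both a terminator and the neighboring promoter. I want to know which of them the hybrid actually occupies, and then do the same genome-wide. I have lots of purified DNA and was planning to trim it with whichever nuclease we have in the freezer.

The enzyme matters a great deal, so buy mung bean nuclease if you lack it. You need the displaced strand removed and the junction cut, with the hybrid still there for S9.6 to bind, and it does this even during a long incubation.

S1 looks attractive because it cuts opposite nicks, but expect poorer enrichment and misplaced edges. A brief digest is no guaranteed cure, although optimized conditions might exist. Avoid dsDNase and dsDNA Fragmentase too. Restriction enzymes mostly report their own sites.

Incubate your DNA with 5 U of TaKaRa mung bean nuclease in 100 µl at 37 °C overnight. Follow with phenol-chloroform, sonication to around 250 bp, S9.6 immunoprecipitation and a single-stranded DNA library. Locate the ends from positions where many reads begin, as shearing adds scattered starts.

Run a restriction library alongside. Your peak should stay antisense, will probably narrow, and must vanish with RNase H pretreatment. Its edges will be averages over the bud's cells, and nucleotide-level precision is not well established, so confirm that on a synthetic junction if you need it.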